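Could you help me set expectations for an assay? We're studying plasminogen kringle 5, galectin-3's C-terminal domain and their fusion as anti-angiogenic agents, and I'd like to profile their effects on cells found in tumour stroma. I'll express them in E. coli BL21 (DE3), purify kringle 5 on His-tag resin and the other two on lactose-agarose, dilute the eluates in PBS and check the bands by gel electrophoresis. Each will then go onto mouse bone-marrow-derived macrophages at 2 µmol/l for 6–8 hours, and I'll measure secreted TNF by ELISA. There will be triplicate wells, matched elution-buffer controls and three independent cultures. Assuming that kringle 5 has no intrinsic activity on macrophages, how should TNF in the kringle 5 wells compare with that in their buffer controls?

The ELISA will report anything that activates the macrophages, and they make TNF within hours in response to roughly 0.1–1 ng/ml of lipopolysaccharide. BL21 lysate is rich in it, it commonly survives His-tag purification, and none of your steps removes it. A routine protein gel won't reveal it, and elution buffer that never met lysate won't control for it.

At 2 µmol/l, kringle 5 is roughly 25 µg/ml. Just 40 ng of endotoxin per milligram of protein would therefore deliver 1 ng/ml, and single-step preparations often carry far more. Independent cultures would simply reproduce the artefact. The lactose-purified proteins are vulnerable too, and their contamination may differ, so even the ranking could mislead.

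Expect TNF in the kringle 5 wells to be well above the buffer controls, even with completely inactive protein. Before interpreting it, remove endotoxin by Triton X-114 washing or a removal resin, then confirm by a Limulus or recombinant factor C assay that the wells receive below about 0.1 EU/ml, ideally nearer 0.01. Include a mock purification from empty-vector bacteria, and test with polymyxin B or TLR4-deficient macrophages, remembering that bacterial lipoproteins can still signal through TLR2. Clean kringle 5 should then match its buffer.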